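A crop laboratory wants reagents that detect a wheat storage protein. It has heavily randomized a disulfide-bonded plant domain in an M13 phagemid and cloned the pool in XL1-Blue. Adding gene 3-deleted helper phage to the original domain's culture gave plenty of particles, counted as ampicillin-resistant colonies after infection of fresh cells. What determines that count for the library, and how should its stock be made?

Titer reflects the number of producing cells multiplied by their average output. If harmful variants stay in their original cells, only those cells' contribution is lost. But superinfection requires F pili, which may also admit released phagemids, spreading harm and costing several logs. Closing that route requires F-negative producers, which must receive everything as DNA. Therefore, electroporate the purified library into DH5alpha already carrying the helper genome, keeping F-positive cells for cloning, recovery and titering. This mechanism is unproven, so compare parent and library superinfections to see whether switching is needed.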